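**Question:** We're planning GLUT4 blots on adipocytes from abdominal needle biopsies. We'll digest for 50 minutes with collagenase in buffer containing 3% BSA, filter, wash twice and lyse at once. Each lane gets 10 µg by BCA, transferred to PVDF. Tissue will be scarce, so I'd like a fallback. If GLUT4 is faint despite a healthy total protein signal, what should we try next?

**Best answer:** Ask what those 10 µg consist of. An assay that responds to a whole class of molecules overstates the ones you care about whenever others are present, especially if yours are scarce. People measuring the growth factor GDF8 meet this when their reporter cells also respond to something else in acid-treated medium, possibly TGFβ.

Your cells are mostly fat, and your buffer holds 30 µg of albumin per microlitre. A little carryover gives a well-stained lane with little cell protein in it, and you could end up discarding a good antibody.

I wouldn't spend a biopsy on more rinsing. BSA persists through three extra washes, still lowering normalised signal and producing a false band at 60–65 kDa, just above GLUT4 at about 54. Since you lyse immediately, drop it from the digestion and every later buffer, preferably from the outset. Use 0.05% collagenase I, then wash three times in DPBS with 5 mM glucose. Yield appears to hold up, on slim evidence, so record yours.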